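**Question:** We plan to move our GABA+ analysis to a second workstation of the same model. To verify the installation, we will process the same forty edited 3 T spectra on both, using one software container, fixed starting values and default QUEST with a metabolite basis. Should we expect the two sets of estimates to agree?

**Best answer:** Mismatched library versions are the usual concern, but your shared container removes it. More striking is that the model leaves out real contributions, which tend to leak into the fitted quantities. Dengue prevalence estimates can run high at a new clinic, probably because unmodelled differences between patients get counted as disease.

Here, GABA probably expands over macromolecules and a separate 3.2 ppm feature, so a clean residual can accompany an inflated value. That matters when comparing people or scanners, or when you need the true concentration.

You, however, are comparing each file with itself under an identical calculation. Any inflation will be the same on both sides, and cannot create a disagreement. Expect a match to within rounding, and run the installation check as planned.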